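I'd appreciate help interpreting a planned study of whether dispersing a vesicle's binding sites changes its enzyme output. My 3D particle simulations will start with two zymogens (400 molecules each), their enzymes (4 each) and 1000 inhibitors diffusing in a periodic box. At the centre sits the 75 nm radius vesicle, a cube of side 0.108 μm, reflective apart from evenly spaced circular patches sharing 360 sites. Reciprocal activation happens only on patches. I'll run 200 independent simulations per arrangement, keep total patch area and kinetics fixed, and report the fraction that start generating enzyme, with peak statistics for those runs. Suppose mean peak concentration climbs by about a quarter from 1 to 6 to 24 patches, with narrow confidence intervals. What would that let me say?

The cube's edges could favour patches placed near them. However, its area, about 0.070 μm², matches the sphere's, and its maximum diffusive capture rate is only about 5% lower. All arrangements share that shape, so only the placement-dependent part could create a trend. That is probably a few percent for patches lying within faces, whereas splitting one patch into 24 can raise diffusion-limited delivery severalfold. Corners are therefore unlikely to explain a 25% rise.

Restricting peaks to runs that start also deserves thought. With only four molecules of each enzyme, inhibition may extinguish some runs, and the surviving subsets could differ between arrangements. Once feedback takes hold, though, the peak should depend mainly on zymogen delivery competing with inhibition, with limited memory of the start. Reporting the starting fraction separately keeps these two effects visible.

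The result would support saying that, in this model and at fixed patch area and kinetics, dispersing the sites from 1 to 24 patches raises peak enzyme concentration by about a quarter among runs that start. Better diffusive delivery is the likeliest explanation. Any claim about average output over all vesicles should also incorporate the starting fraction, and the trend should not be extrapolated beyond 24 patches.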